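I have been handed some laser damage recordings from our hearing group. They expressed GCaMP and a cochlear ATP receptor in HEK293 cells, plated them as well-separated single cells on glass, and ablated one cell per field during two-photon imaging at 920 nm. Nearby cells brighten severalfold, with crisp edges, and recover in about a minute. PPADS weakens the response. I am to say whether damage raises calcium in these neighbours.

My first thought is that damaged cochlear epithelium can brighten without any indicator, also for about a minute and also less under PPADS. For an explant, I would therefore need identically ablated indicator-negative tissue. But that effect is thought to come from supporting cells shrinking and altering the tissue's optics. These are isolated cells on glass, with no epithelium in the light path, and their signals are bright and sharply cellular. I will outline each cell, subtract background, calculate ΔF/F₀ against the pre-ablation baseline, and report calcium responses as usual.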